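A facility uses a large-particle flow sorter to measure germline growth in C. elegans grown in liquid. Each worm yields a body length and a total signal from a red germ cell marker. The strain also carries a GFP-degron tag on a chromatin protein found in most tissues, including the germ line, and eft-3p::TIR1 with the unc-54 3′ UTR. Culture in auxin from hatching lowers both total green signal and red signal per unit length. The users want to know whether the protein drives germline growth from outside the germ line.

Measure the target inside germ cells by microscopy, and compare germline-only with single-tissue somatic depletion, before assigning a site. The reasons follow from how the signals arise.

The drop in red signal reflects somatic protein loss, germline protein loss, or both. Reading it as somatic assumes that germline loss is zero. However, this driver can strongly deplete germline targets, probably because germ cells express a little TIR1. Omitting auxin or TIR1 relieves both losses together, and total green signal pools both compartments, so neither tests the assumption. Evidence for the leak rests on prolonged treatment of one target, and results elsewhere are mixed. Check it in your cultures as follows.

1. Sample worms at the dose, duration and stage used for sorting. Find the gonad's middle plane with the red marker, and average green intensity over about three distal regions. Call this T.

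2. Intensity equals background plus a term proportional to protein. Obtain the background, B, from animals with driver and marker but no tagged target.

3. Obtain the undepleted intensity, R, from tagged animals without TIR1. Since T − B and R − B share a proportionality constant at identical imaging settings, the fraction remaining is (T − B)/(R − B).

4. Repeat for every driver, with and without auxin. Untreated siblings cannot supply R, because TIR1 may already have removed some protein.

5. Vary germline loss alone with sun-1p::TIR1. Reduced growth demonstrates a germline role. Normal growth, with depletion at least as deep as under eft-3p, shows that germline loss alone is insufficient.

6. Vary somatic loss with ges-1p::TIR1 for intestine and lim-7p::TIR1 for sheath, remembering that these may affect other somatic cells.

7. Cross-check by comparing germline-restricted and whole-animal RNAi.

Non-autonomous action follows when somatic depletion reduces germline growth while the germline fraction stays near one. The sorter data alone leave the site open.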